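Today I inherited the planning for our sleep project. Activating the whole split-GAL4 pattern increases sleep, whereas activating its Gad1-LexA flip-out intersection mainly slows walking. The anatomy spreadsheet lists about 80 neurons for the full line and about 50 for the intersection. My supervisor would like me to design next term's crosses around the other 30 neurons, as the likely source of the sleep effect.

Before ordering stocks, I need to know whether that group of 30 exists. It comes from subtracting counts in two genotypes, which works only if all 50 intersection cells lie among the 80. A flip-out reporter can label cells outside the counted parent. The remainder could therefore be much larger, and the slow walking could come from outside neurons. Evidence on how often this happens is thin, so I must test our line.

My priority is to stain parent brains for GABA and map the reporter-positive cells with and without it. That gives me a real GABA-negative population to target.

Alongside this, I will count all three major transmitter intersections and the parent under identical conditions. If the intersections together outnumber the parent, and GABA staining argues against overlap, I will suspect outside labelling. Even if the totals agree, I will compare cell positions and projections and inspect controls missing FLP or a hemidriver.

For now, the plan will attribute slow walking to "the Gad1-LexA intersection" and leave the source of the sleep effect open.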